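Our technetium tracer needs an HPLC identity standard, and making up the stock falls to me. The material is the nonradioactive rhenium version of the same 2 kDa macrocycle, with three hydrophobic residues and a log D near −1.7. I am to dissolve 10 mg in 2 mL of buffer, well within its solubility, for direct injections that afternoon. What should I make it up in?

Any solution sitting against a solid makes me think about what the solid might take. Lots of faint attractions can hold a surprising share of the molecules, much as antibody-coated beads soak up small RNA meant for the vesicles they carry. With about 5 µg of a peptide like this, a plain labeling vial can keep more than four fifths, however hydrophilic the complex.

But that requires the solute to be scarce relative to the wall's capacity, and mine isn't. I have two thousand times that mass in a similarly small container. The few micrograms that ruin a labeling would be under 0.1% of this stock, and even a 50 µg loss would be only 0.5%.

I'll take a clean, ordinary glass vial, dissolve the 10 mg in 2 mL, and run the standard as usual.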